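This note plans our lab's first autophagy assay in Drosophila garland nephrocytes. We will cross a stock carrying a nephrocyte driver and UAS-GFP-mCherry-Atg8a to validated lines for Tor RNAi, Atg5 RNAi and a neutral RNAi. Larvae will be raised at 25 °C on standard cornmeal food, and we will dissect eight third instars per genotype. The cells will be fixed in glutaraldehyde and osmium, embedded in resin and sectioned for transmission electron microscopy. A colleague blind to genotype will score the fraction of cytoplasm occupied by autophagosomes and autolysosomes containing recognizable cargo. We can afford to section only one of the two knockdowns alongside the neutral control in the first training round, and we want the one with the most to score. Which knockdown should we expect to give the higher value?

We would expect Tor knockdown to give more, since Tor restrains the start of autophagy, while Atg5 is needed to build autophagosomes efficiently. Before spending our sectioning budget, though, we should ask whether anything could reverse that order.

Could blocking autophagy leave more to score? It could if we blocked fusion or degradation, because vesicles full of cargo would pile up. Atg5 acts earlier, so we would expect protein aggregates and perhaps unclosed membranes, neither of which meets our definition. The reporter could form bright puncta in those aggregates, but we are scoring ultrastructure, so that would not mislead us.

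Could Tor knockdown clear cargo so quickly that we see little? Reduced Tor activity does promote lysosomal function, but sustained induction generally increases the standing pool of autophagic structures, and we are counting autolysosomes too. Tor knockdown may also shrink the cells, but scoring a fraction of cytoplasm allows for size.

What about these particular cells? Nephrocytes are packed with endosomes and lysosomes that could be mistaken for autolysosomes. Requiring recognizable cargo limits that confusion, and blinding keeps our expectations out of the doubtful calls. Basal autophagy might already be high, especially in late third instars, which would narrow the gap between Tor and the control. That would still give us no reason to expect Atg5 to come out on top. The same goes for partial knockdown or extra Atg8a from the reporter: the lines are validated, every genotype carries the reporter, and either effect would change the size of the difference rather than its direction.

So we should section Tor RNAi alongside the neutral control, as planned. We expect Tor to be highest, the control intermediate and Atg5 lowest. We can be quite confident that Tor will exceed Atg5, though less sure how far it will exceed the control.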